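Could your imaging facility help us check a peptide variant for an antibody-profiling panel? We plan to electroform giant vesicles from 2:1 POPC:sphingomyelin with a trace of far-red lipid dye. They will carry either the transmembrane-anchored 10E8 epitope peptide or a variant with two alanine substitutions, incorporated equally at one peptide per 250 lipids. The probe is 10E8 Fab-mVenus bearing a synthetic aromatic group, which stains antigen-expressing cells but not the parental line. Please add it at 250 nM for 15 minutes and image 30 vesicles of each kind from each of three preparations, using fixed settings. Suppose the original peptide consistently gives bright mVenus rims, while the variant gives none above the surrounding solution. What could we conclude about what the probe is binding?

The two vesicle populations share their lipids, dye and peptide density, and differ only by two alanines. The probe carries an aromatic group that could favour the membrane interface, and 10E8 naturally engages its epitope next to lipid, so a bright rim alone might just mean that the Fab sticks to bilayers.

The variant vesicles answer that concern. If the aromatic group or mVenus were enough to hold the probe on this lipid mixture at 250 nM, both populations would have rims. The unstained parental cells point the same way, although the vesicles are the better matched control. General attraction to a transmembrane anchor is also unlikely, because both peptides have one.

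Bleed-through from the far-red dye would appear in both populations under fixed settings. Missing peptide could explain a dark variant, but incorporation is stated to be equal. Electroformed vesicles vary individually, yet a consistent difference across three preparations, with ninety vesicles of each kind, would be hard to attribute to sampling or one poor batch.

The remaining limits concern how far the interpretation extends. The alanines could remove direct contacts or change how the epitope sits at the interface, and either would make binding dependent on the peptide. Free probe also sets a detection floor, so a dark rim after fifteen minutes leaves room for weak binding. Lipid contacts may still strengthen attachment once the epitope is engaged, and this comparison does not measure their contribution.

I would conclude that the probe recognises the membrane-anchored 10E8 epitope, that recognition depends on one or both substituted residues, and that this bilayer is insufficient to recruit it detectably under these conditions. The variant would therefore be a suitable negative partner for this probe in the panel. I am confident in that reading and would run the imaging as proposed, choosing vesicles in the far-red channel so that mVenus brightness cannot influence which ones are scored.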